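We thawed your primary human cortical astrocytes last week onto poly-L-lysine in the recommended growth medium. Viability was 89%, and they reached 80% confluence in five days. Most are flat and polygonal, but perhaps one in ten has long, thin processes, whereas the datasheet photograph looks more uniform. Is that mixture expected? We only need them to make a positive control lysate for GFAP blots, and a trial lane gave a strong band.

Yes, that mixture is expected. Primary human cortical astrocytes commonly grow as mostly flat, polygonal cells with a minority bearing long, thin processes. The proportions vary with donor, passage and density, and a datasheet photograph shows only one field. Your viability and growth indicate a healthy culture, and the strong GFAP band shows that it suits your purpose.

You can harvest now. Rinse twice with cold PBS, scrape into RIPA buffer with protease inhibitors (about 0.5 mL per T75), and leave on ice for 20 to 30 minutes. Sonicate briefly before clearing, since some filamentous GFAP can otherwise be lost in the pellet. Measure the protein and store single-use aliquots at −80 °C.

Try 2, 5 and 10 µg per lane to find a loading that won't saturate beside your samples. Expect the main band near 50 kDa, sometimes with smaller bands from breakdown products. GFAP can decline with passaging, so make one generous batch now and freeze any spare cells.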